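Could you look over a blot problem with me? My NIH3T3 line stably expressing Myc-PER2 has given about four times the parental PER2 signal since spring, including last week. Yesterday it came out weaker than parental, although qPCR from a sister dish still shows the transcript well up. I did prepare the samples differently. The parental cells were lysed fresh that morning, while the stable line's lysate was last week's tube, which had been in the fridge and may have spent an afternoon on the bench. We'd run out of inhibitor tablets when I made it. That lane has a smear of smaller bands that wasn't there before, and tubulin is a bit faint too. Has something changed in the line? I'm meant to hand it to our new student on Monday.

Your line is almost certainly fine, and the old lysate has degraded. PER2 is easily proteolyzed, and a week without inhibitors explains the new smear and faint tubulin, while the transcript remains high.

Discard that tube and lyse both lines side by side, at similar density and time since feeding, because endogenous PER2 oscillates. Use cold buffer with fresh inhibitors or, if you still have none, scrape straight into hot SDS sample buffer and heat at 95°C for five minutes. Probe for PER2 and Myc, and store spare aliquots at −80°C.

I'd expect the fourfold difference to return, so plan on Monday's handover, ideally with a frozen backup. If fresh lysate is also low, thaw an early vial for the student.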